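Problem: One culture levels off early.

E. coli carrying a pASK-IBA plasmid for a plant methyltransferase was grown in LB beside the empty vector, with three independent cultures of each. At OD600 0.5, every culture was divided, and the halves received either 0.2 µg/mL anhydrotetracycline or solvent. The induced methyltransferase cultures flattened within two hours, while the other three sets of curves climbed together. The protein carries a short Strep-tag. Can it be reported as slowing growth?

Dismissing this plateau as an induction artifact would throw away a sound result. That artifact arises when anhydrotetracycline is added around inoculation, when it can slow cells carrying nothing more than the empty vector. These cultures received it at OD600 0.5, and the induced empty vector kept pace with its solvent half. The ordinary comparison therefore applies, and the schedule needs no change.

For each half, calculate the doublings after induction as log2(final OD / OD at induction), using the endpoint you planned. Subtract the solvent value from the induced value for each culture. Then compare the three methyltransferase differences with the three empty-vector differences. With these curves, the vector values should lie near zero and the construct values should be clearly negative.

As with any optical density result, look at the cells under a microscope, since filaments distort the reading. Then report that expressing the methyltransferase inhibits growth in this host, and state the medium, the dose and the density at induction.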